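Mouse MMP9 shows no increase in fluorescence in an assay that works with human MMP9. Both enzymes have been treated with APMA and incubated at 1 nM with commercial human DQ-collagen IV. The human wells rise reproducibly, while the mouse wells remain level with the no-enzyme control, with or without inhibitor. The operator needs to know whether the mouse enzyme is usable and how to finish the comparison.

The usual response is to declare the mouse enzyme dead and replace it, which assumes that any active MMP9 will digest this reagent. The two enzymes share only about 75% identity, and active mouse MMP9 reportedly gives no detectable signal on human collagen IV at this concentration. A new vial may look just as flat. The deciding test is activity on a substrate that both enzymes cleave.

1. Note the source species of every enzyme and substrate.
2. Confirm that the full-length enzymes received APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
3. Assay 0.25 nM human and 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes. Alternatively, use about 0.06 nM and 0.15 nM, respectively, on 20 µM sensitive quenched peptide. Include blanks.
4. In parallel, incubate each enzyme at 1 nM with 25 µg/ml of one collagen lot for three hours at 37°C. Use 495 nm excitation and 515 nm emission.
5. Interpret the controls together. If human enzyme cleaves the collagen and mouse enzyme cleaves gelatin or peptide, the flat trace is specific to the pairing. If mouse enzyme cleaves nothing, suspect its activation or quality.
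6. Finish the comparison on the shared substrate. Find the proportional range by serial dilution, then calculate (sample slope − blank slope) / enzyme concentration.
7. Repeat inhibitor titrations on that substrate, using 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Discard percentages from the flat mouse wells, where the denominator was essentially zero.

Step 4 matters because this behavior is not widely documented. Its cause is unknown, and mouse collagen IV cannot be assumed to solve the problem. Draw no conclusions about higher enzyme concentrations, other proteases, or basement membranes in living animals.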